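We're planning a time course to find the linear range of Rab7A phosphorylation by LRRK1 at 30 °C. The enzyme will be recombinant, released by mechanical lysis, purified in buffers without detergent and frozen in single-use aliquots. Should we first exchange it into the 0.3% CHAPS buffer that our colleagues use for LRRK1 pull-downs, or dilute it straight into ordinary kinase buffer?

An isolated enzyme brings its handling history into the assay, and what it meets along the way can lower its activity while leaving its quantity unchanged. Your colleagues have reason to care about this. LRRK1 pulled down from 1% Triton X-100 is plentiful but sluggish, so rates come out too low. Substituting 0.3% CHAPS or 1% digitonin keeps it closer to recombinant enzyme.

That loss requires exposure to the detergent, and your preparation meets none at any stage. CHAPS serves as a gentler way of opening cells, so it has no job to do here.

Dilute directly into kinase buffer. Use 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, take samples on either side of the usual 30 minutes, and blot for phospho-Ser72.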